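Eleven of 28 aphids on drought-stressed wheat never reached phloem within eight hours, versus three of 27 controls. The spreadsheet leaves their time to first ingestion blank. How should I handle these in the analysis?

Keep them in as right-censored observations. Enter 480 minutes and add an event column, with 0 for these aphids and 1 for those that ingested. Dropping them, or treating 480 as an observed time, would understate the delay.

Plot Kaplan-Meier curves and compare them with a log-rank test, or use Cox regression if you need to account for blocks. Also report the proportions that never reached phloem, 39% versus 11% (Fisher's exact p about 0.03).

Check each blank against its trace first. An aphid that fell off or lost its wire should be censored at that moment, and if you time from first probe, subtract that delay from 480. For complete recordings without ingestion, total ingestion time is zero, while mean bout length stays missing.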